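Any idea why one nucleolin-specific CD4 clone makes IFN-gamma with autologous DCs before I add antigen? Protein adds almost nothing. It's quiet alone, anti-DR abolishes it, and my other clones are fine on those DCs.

My best bet is that the DCs already present their own nucleolin. It's abundant and can reach HLA-DR through autophagy or uptake of dying cells, so extra protein adds little. The alternative is cross-reactivity with another self peptide or a serum protein, which anti-DR would also block.

I'd test it in this order:

1. Titrate the cognate peptide, about 1 nM to 10 µM, with fewer DCs and on fresh autologous B cells or monocytes, which may give less background. A clear dose response supports the specificity and gives you a usable assay. Try whole protein on the monocytes too, with anti-DR and its isotype on both loaded and unloaded cells. A blockable rise would show recognition of processed protein that the DC baseline was hiding.

2. In parallel, compare DCs grown and assayed in serum-free medium or autologous serum. If you use FBS and the response disappears, suspect a bovine antigen. Washing won't remove peptides already loaded.

3. Remove dead cells early in DC culture. A drop suggests uptake from debris.

4. For direct evidence, partially knock down nucleolin in a DR-matched line that stimulates the clone, checking viability and DR levels because nucleolin is essential. The response should fall and be restored by peptide.

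If peptide never raises the response, even with low background, check tetramer binding or re-express the TCR before calling it nucleolin-specific. Keep the clone either way, since it may recognize naturally processed self antigen.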